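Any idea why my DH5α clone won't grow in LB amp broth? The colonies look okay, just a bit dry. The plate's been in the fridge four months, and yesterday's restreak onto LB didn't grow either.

The cells on that plate are most likely dead. E. coli colonies are only dependable for about a month in the fridge, and they look much the same long after they've lost viability. Your failed restreak is the giveaway: assuming that was plain LB, cells that had merely lost the plasmid would have grown, and the ampicillin can't be to blame.

Here is how I'd get the clone back, in order of preference:

1. If there's a glycerol stock, scrape a little from the frozen surface onto LB with 100 µg/mL ampicillin, grow overnight at 37°C and start your broth from a single colony.
2. If you have any plasmid DNA, transform 1 to 10 ng into competent DH5α. Leftover sequencing template will do, and even an apparently empty miniprep tube is worth rinsing with 10 µL of water.
3. If the plate is all you have, try for survivors. Scrape a generous loopful of colonies from the least dry area into 5 mL of plain LB or SOC and shake at 37°C for two hours. Spread 200 µL on LB amp, then leave the rest shaking overnight and streak it on amp if it turns cloudy.
4. Rescue the plasmid from the dead colonies, since DNA usually outlasts the cells. Suspend several in miniprep resuspension buffer, prep as usual, elute in 30 µL and transform 5 µL into your best competent cells. Go ahead even if the DNA is too dilute to measure, because you only need one transformant.

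If you're down to the last two options, split the colonies between them and run both today. Give yesterday's restreak another day too, as stressed survivors can be slow to appear.

Check the recovered plasmid by digest or sequencing, especially if you pooled colonies from an original ligation plate, where they may differ. Then mix a fresh overnight culture with an equal volume of sterile 50% glycerol and store it at −80°C.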